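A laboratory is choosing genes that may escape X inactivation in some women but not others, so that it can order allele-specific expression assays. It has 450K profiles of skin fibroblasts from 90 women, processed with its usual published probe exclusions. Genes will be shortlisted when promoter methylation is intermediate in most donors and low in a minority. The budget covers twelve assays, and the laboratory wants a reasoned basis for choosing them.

Beta is approximately M/(M + U), the methylated share of the signal. A variant destroying a CpG can lower it in carriers, mimicking escape. Filtering removes only listed probes, so X losses equal the size of the intersection between the list and the manifest's X probes. Scaling an array-wide rate assumes even coverage, which fails: Chen's 2013 polymorphic list omits X and Y, unlike its cross-reactive companion. Therefore, compute that intersection for each list, and apply a recent variant annotation with X entries before shortlisting genes. Expect roughly 150–180 X removals at minor allele frequencies above 1%.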